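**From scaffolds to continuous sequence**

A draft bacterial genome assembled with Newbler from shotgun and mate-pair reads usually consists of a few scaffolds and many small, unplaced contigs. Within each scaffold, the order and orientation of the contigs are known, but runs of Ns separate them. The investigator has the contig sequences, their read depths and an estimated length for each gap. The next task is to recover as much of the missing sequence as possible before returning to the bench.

Many gaps correspond to repeats that were collapsed into one contig. Pasting that contig between the flanks fails because Newbler contigs can overlap by hundreds of bases. Requiring end-to-end overlaps also fails, because the repeat's tip often continues into the flank of just one locus. Everywhere else, a true overlap stops short of the contig's end.

1. Search the 1,000 bases facing each gap against all contigs with BLASTN, on both strands. Begin with identity above 95% and an E-value below 1e-10, judged on the aligned segment alone. These are working values and have not been optimised.

2. Accept correctly oriented hits extending into the gap, even when the repeat has an unaligned tip. Contig depth divided by single-copy depth approximates copy number. No maximum tip length is established, so inspect each alignment. A tip matching another gap's flank is good support.

3. Search onward from each added contig until the sides meet, reusing repeats as necessary.

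4. Align the path, remove disagreeing repeat tips, and retain the unique flank there. Only then build the consensus, counting overlaps once. An untrimmed tip would import sequence from another locus.

5. Where the flanks join both with and without an element, test the insertion first. Target-site duplications can produce false direct joins that survive read mapping.

6. Compare the added length with the gap estimate. A shortfall of one repeat length suggests a tandem. Correctly spaced pairs spanning two copies joined by 50 Ns show that one exists somewhere. An overlong fill may belong to only one strain, so seek clipped reads supporting the empty site.

7. Retain similar alternatives with partial depth as variants. Assigning them to strains requires further data.

8. Remap pairs, revisit joins below about fivefold depth in deep data, and polish repeat interiors using long-insert pairs anchored in unique sequence.

Unsequenced regions cannot be filled this way, and ribosomal operons and long arrays of short repeats may still require PCR.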